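It is easy to read every colony from irradiated soil as the strain that was added to it. But resistant residents such as Deinococcus can survive irradiation, multiply on rewetting and swell the count. In general, a treatment may fall short of elimination, and a later, favourable step can make the remainder large.

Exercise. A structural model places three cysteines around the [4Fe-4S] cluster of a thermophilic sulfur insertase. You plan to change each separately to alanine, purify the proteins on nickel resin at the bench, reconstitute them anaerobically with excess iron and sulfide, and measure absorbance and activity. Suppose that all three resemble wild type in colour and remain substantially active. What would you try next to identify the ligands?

Solution. Between the damage and the measurement lies an opportunity to recover, and recovery can conceal how serious the damage was. Substitution here matches irradiation, and reconstitution matches rewetting. Nothing multiplies in the protein sample, however: the plentiful iron and sulfide probably fill a site that holds its cluster poorly in cells or air. Moving on to other residues could mean abandoning all three true ligands.

Stay with these cysteines. Once reconstituted, a variant missing one real ligand can absorb almost like wild type and keep around two-thirds of its activity.

Prepare fresh proteins, adding the three double variants and the triple. With air exposure matched, record spectra immediately after purification and divide each A410/A280 by the wild-type value. Singles may give only about 0.5 to 0.6. Reconstitute identically, desalt, rescan and assay equal amounts. Check that the multiple variants are folded, and look for progressive loss from single to double to triple, taking the triple as your candidate cluster-free control.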